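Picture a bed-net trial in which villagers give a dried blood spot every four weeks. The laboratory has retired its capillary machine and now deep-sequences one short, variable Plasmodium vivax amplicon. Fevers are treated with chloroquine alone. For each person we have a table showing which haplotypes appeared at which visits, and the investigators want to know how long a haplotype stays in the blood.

You would naturally fit acquisition, detection, clearance and relapse by MCMC, then quote the duration, give or take its interval. But expect that answer to err on the short side.

Why? However deeply you sequence, you are still reading one locus, and a relapse can carry the same haplotype. Four months of continuous infection look much like a few brief bouts linked by relapses, and the model tends to prefer the bouts. That shrinks both the duration and the wait until relapse.

So call your estimate a probable lower bound on the mean detectable duration, and say that relapses are probably overcounted. The truth may lie well above your upper credible limit.

To see how far, simulate this trial, treatment included, with true durations up to several times your estimate. Vary the duration distribution's shape, the detectability and the relapse rate too. Refit with the same priors and plot estimated against true duration. Every truth that returns an answer like yours stays plausible. The bias is established for just one model family, so this also tests whether yours shares it.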